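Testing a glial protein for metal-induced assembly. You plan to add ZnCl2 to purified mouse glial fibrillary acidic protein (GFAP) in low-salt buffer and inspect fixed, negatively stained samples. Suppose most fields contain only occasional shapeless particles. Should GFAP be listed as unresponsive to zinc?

Writing "unresponsive" would turn an inconclusive grid into a negative. Hamster vimentin with zinc gives sparse grids yet associates and forms thick fibres on glass. For GFAP, assume neither outcome. Mix 5 µL each of 10 µM protein and 5 mM ZnCl2 on a slide, cover, wait 15 minutes and image unwashed by differential interference contrast. Include a protein-free slide, which should be clear, since fibres there mean precipitate or debris. Classify GFAP from the slides, backed by pelleting (100,000 g, 30 minutes, 4 °C) to measure association.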